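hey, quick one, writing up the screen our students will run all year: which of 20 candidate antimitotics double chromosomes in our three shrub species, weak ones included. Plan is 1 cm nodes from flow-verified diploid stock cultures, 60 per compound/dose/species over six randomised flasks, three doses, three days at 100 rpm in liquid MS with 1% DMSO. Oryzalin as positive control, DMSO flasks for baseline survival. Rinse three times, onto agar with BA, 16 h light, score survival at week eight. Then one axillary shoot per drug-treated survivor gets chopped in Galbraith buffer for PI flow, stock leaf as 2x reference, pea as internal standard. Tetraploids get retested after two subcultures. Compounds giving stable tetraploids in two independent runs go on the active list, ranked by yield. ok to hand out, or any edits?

I'll start with what could put a compound on the wrong list. Shrub leaves can release phenolics that interfere with PI staining in Galbraith buffer, but the pea standard and stock reference should expose that, and it is unlikely to mimic a clean doubling. Poor penetration into buds should show up with oryzalin. Solvent and submersion injury are covered by the DMSO flasks.

What gives me pause is that this is essentially a breeder's protocol, where any stable tetraploid is a success whatever caused it. Using it to identify weak compounds assumes that your shrubs stay diploid without treatment. Flow-verified stocks show that the sampled tissue was predominantly diploid, but they don't exclude occasional polyploid stem cells or doubling during culture. Cut nodes spending eight weeks on BA can form callus and adventitious shoots that students could mistake for axillary ones.

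True axillary shoots are usually stable, so I expect a low background. However, each compound gets 540 nodes per run. At a purely illustrative rate of 0.5%, with half surviving, an inert compound would yield one or two tetraploids per run. Spontaneous tetraploids would pass the subculture retest and could easily appear in both runs. Because only drug-treated survivors reach the cytometer, you would never see this happening.

Buds are also multicellular, so partial doubling will produce mixoploids, and sampling one shoot will miss some converted sectors. That reduces sensitivity, but your endpoint is stable tetraploid yield and the sampling is equal across compounds, so I would leave it alone.

I'd make one edit before handing it out: put the DMSO survivors through the same shoot sampling, flow and retesting in every run, and call a compound active only when its tetraploid frequency exceeds that species' accumulated background. I can't tell whether these shrubs double spontaneously at a meaningful rate, but I'm confident that leaving it unmeasured risks listing inactive compounds as weak hits.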